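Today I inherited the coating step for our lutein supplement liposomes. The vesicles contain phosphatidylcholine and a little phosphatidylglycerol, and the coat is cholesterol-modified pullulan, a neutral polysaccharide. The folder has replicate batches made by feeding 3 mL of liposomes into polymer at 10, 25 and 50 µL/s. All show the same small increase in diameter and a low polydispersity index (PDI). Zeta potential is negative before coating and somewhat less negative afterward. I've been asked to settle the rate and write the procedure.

Before choosing, I should ask whether three matching rates could be hiding a shared problem. That happens when charged liposomes go slowly into a polymer of opposite charge. The first vesicles reverse sign and probably attach to those that follow, leaving every slow batch similarly clumped. In that system I would compare a slow feed with about 250 µL/s and a single fast injection, all into hard-stirred excess polymer. If clumps remained, I would try both lower and higher polymer concentrations.

But this pullulan is neutral. It anchors through its cholesterol groups, and the vesicles are negative both before and after coating. The weaker zeta potential is what I would expect from a neutral layer covering a charged surface. At no point does the flask hold particles of opposite sign, so that route to aggregation is absent. I can read the existing comparison in the ordinary way: rate makes no practical difference over this range.

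Here is what I will do.

1. I will measure size, PDI and zeta potential on each uncoated lot as its baseline.
2. I will keep the concentrations, buffer, temperature, stirring and incubation time used for the existing batches.
3. I will set the pump to 50 µL/s because it saves time. Dividing 3,000 µL by that rate gives a 60-second addition.
4. I will repeat the measurements after coating, expecting a slight size increase, little change in PDI and a zeta potential that is still negative.
5. I will examine a representative batch by electron microscopy as part of normal characterization, since light scattering says little about shape.
6. I will base acceptance limits on the replicate variation and state that the procedure covers 10 to 50 µL/s at this scale.

No further rate experiments are needed, so I can draft the procedure this afternoon.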